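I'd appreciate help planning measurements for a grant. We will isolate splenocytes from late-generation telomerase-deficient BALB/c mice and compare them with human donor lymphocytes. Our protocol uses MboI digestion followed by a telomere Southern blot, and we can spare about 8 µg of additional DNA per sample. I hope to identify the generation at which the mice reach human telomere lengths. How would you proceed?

I would reserve that spare DNA for sequencing, because a blot sizes the repeats together with whatever adjoining DNA the enzyme leaves attached. With HinfI in C57BL/6-derived fibroblasts, the mean comes out around 10 kb higher than the sequenced median repeat length. Mouse cells can even match human cells on a blot while having far less repeat, though just one pair of fibroblast lines supports that. The gap for BALB/c spleen cut with MboI isn't established, so don't borrow 10 kb as a correction.

1. Extract gently to keep the DNA at high molecular weight.
2. Run several mouse generations and the donors by multiplexed NanoTelSeq, a long-read telomere method. Your 8 µg fits its requirement of 1–10 µg per sample.
3. Starting with the longest read and working down, retain reads longer than the running median telomere length plus 100 nucleotides, to curb truncation bias.
4. Compare each sequenced median with its blot mean to learn your own gap.

Choose the generation whose sequenced repeats fall within the donors' range.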